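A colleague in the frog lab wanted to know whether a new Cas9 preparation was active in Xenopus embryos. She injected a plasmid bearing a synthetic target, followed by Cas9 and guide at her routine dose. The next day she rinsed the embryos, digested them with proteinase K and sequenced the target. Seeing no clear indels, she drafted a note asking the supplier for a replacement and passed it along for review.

Sending that note could blame an enzyme that works. Her extract included any plasmid left in the cytoplasm, where editing is unlikely, and those intact copies could conceal edited nuclear ones. Rinsing cannot remove them.

She should repeat with roughly twice her genomic dose, homogenize on ice, pellet the nuclei, and clean them twice through a 1 M sucrose cushion before extracting DNA.

The evidence is sparse and comes only from zebrafish, so spin conditions may need adjusting for frogs. Comparing nuclear and supernatant traces will test for enrichment, and a proven genomic guide will independently test the enzyme.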